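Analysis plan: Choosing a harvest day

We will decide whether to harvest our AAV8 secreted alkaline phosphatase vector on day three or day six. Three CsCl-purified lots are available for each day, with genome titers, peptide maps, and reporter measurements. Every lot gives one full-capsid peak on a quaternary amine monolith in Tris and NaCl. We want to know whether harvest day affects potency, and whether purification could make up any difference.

Treating the matching traces as proof of matching composition could make a removable subpopulation look like a defect of the whole harvest. Full capsids exposing the VP1-unique region persist through CsCl and mostly share the main peak when magnesium is missing.

We will therefore first rerun every lot with 10 mM MgCl₂ in both pH 9.0 buffers, using a linear gradient to about 250 mM NaCl. We will not substitute 2 mM, which is unverified for AAV8. Main and late peaks will be collected separately and neutralized immediately.

For each lot, we will measure the late share of genomes, f, and its potency relative to the main peak, r, over several matched genome doses. Assuming additive activity, removal improves potency by 1/[1 − f(1 − r)]. A late share near one sixth could explain at most about a 1.2-fold gap. Comparing main peaks between harvest days will show what difference remains.

We will confirm exposure by antibody binding to intact capsids. Evidence for lower potency is thin, and slightly greater deamidation could also contribute, so we will not assign a mechanism.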